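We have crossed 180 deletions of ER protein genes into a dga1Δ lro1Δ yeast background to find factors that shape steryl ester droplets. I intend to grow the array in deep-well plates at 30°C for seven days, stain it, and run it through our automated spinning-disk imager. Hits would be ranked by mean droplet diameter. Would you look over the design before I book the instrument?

Replace the week at 30°C with 24 hours at 37°C. Without triacylglycerol, cells at 30°C have scant, undersized droplets, and your screen could miss seipin itself. One warm day boosts steryl ester stores and droplet numbers enough to expose that phenotype.

Pilot one plate at each temperature, containing the parent and its ldb16Δ derivative, which lacks seipin's partner. Inoculate at OD600 0.1 into inositol-free synthetic medium plus 2% glucose. Wells aerate differently from flasks, so verify that cultures reach stationary phase. Proceed once the warm parent has more droplets and your imager readily distinguishes ldb16Δ.

Then screen three biological replicates with both controls on every plate, flagging strains that grow or survive poorly. Use 1 µg/mL BODIPY 493/503 and full-depth stacks. Aim for 1,500 droplets and at least 100 cells per strain, and make the software retain empty cells. Rank by changes in both tails of the size distribution, which offset each other in a mean.

Keep a 30°C copy for comparison, because genes outside the seipin complex may respond differently.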